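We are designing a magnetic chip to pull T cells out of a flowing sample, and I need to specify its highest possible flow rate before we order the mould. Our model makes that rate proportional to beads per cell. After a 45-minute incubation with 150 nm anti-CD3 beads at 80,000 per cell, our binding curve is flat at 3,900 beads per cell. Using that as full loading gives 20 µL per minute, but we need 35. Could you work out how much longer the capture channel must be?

Hold off on lengthening the channel, because the calculation depends on 3,900 being full loading. One incubation can leave cells at half their capacity or less while most beads remain unbound. A possible cause is that only a minority of the beads bind efficiently, and the cells exhaust them. Your target needs 3,900 × 35/20, or about 6,800 beads per cell, which fresh beads might deliver.

1. Prepare parallel samples of a million T cells in 100 µL of cold PBS with BSA, and add 80,000 beads per cell.
2. Keep them at 4°C for 30 minutes, mixing gently at 10-minute intervals.
3. Centrifuge for 10 minutes at 300 × g, remove the liquid, resuspend, and add the same dose of unused beads.
4. Stop samples after each of rounds one through five. Wash them twice by centrifugation and determine loading by iron assay, using bead standards that contain cells.
5. Take the load at which further rounds bring no gain as the capacity, N. Budget for three rounds in routine use until you know.
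6. Put CD3-negative cells through the same sequence. Their nonspecific load will grow with exposure, and your chip could start capturing them.
7. Include a single incubation with the same total beads and time. Evidence that exchanging beads beats one large dose is limited, and few products have been examined, so check before adopting the slower preparation.

Your model then gives a maximum flow of 20 × N/3,900 µL per minute. If N comfortably exceeds 6,800, keep the present channel. Otherwise, assuming allowable flow scales with capture length, multiply the length by 6,800/N and add a margin. Should fresh beads add nothing, that factor is about 1.75.

Use the measured N, since geometric packing estimates are uncertain severalfold, and confirm recovery and purity on a prototype.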